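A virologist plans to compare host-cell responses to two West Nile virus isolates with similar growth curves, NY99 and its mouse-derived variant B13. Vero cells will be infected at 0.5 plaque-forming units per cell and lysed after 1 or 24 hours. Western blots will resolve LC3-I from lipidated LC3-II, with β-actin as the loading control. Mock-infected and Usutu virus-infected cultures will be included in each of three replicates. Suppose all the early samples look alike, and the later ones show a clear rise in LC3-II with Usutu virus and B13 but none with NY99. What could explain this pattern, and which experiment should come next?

With only 1-hour and 24-hour samples, a brief or delayed LC3 response to NY99 could be missed. However, the isolates grow similarly and are given at the same dose, so they should be at comparable stages of infection. By 24 hours, replication in Vero cells is well established, and a response driven by accumulating viral proteins should be sustained. B13 and Usutu virus confirm that this sampling time can reveal it. Timing is therefore an unlikely explanation, and the similar 1-hour samples simply precede substantial viral protein synthesis.

The best explanation is that B13 acquired one or more mutations during mouse passage that alter its effect on LC3 lipidation or turnover, without appreciably affecting growth in these cells. The membrane-remodelling proteins NS4A and NS4B are plausible candidates. More LC3-II can reflect either increased autophagosome formation or reduced lysosomal clearance, so the blot establishes a difference in accumulation without specifying which step changed.

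The next experiment should be to sequence both virus stocks and identify their amino acid differences. Since the isolates are closely related, the list should be short. Each candidate protein can then be expressed individually from a plasmid in its NY99 and B13 forms, and LC3-II compared at matched expression levels, with and without a brief bafilomycin A1 treatment. This would test which difference is responsible and whether it affects formation or clearance.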